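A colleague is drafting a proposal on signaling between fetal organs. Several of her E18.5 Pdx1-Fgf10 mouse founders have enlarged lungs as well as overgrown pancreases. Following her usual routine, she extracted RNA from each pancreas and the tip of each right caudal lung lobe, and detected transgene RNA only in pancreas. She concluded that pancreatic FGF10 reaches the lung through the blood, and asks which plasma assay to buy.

Test every remaining lung lobe for local transgene expression before buying an assay. Keep lobes separate, record their appearance, and perform in situ hybridization at several levels through each. Confirm with transgene-specific RT-PCR wherever usable RNA remains. Malformation can be restricted to one lobe, and strong expression to a few cell clusters, so a negative tip cannot support a claim of delivery through blood.

Local production is the leading explanation. The lung bud briefly makes a little PDX1, and FGF10 expressed from that promoter seems to hold such cells in their early state. Their secretion can then reshape much of a lobe. Lung malformation is to be expected in something like half of independent founders.

She should also co-stain for FGF10 and PDX1, taking nontransgenic littermates as the baseline because apparently spared lobes may have had earlier exposure. PDX1 remaining at E18.5 would support cell maintenance, although repressor elements absent from the promoter fragment could contribute too. If the abnormal lobes contain transgene RNA, these animals cannot establish pancreas-to-lung signaling, and the proposal needs another model.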